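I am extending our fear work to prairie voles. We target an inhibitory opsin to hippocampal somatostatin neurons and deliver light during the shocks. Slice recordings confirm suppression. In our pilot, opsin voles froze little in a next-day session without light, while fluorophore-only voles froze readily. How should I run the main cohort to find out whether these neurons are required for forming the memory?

Add tests in which you suppress the same neurons again, both in the training context and in a distinctly novel one. Suppression during shocks frees some principal cells from inhibition, probably favoring their recruitment into a memory that ordinary cues retrieve poorly. Your pilot cannot distinguish that from failed formation. In mice, somatostatin silencing can evoke freezing in a novel context, while other manipulations may work only in the training context. Results differ among labs, so check both in voles.

1. Before conditioning, record three minutes off and three on to see whether suppression itself causes freezing. Include an opsin group that will be shocked without light.
2. About 24 hours after training, place each tethered vole in one context without shocks, counterbalancing context order.
3. Record two minutes off, three on and two off, using the training fibers, wavelength and power. Any rise should begin within about a minute. Repeat in the other context.
4. Measure natural recall without light in the training context, either afterward or in counterbalanced order.
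5. For each vole and context, subtract percent freezing in the first off period from percent freezing under light. Compare with identically shocked and illuminated fluorophore controls, and plot 30-second bins.

Poor natural recall with a reversible, pairing-dependent rise in either context means a memory formed. It need not include the context, since suppression could itself be the cue. A rise only in the training context suggests retrieval needs both state and place. Read that context cautiously, because natural recall can mask a rise and suppression can disrupt recall. A rise without prior pairing suggests a direct behavioral effect. Poor recall everywhere, with verified suppression and controls that learned, is consistent with impaired formation or consolidation but does not prove it.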